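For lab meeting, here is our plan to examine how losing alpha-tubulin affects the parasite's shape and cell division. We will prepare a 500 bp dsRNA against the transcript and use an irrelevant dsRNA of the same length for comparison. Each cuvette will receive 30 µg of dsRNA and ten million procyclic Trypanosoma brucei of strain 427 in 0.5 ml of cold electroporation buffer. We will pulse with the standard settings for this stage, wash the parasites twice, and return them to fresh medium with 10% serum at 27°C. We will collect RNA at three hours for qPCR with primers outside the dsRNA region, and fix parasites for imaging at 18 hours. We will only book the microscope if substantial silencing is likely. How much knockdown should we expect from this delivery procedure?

Direct delivery of long dsRNA depends on the cell having its own silencing machinery. Some trypanosomatids, including Trypanosoma cruzi and Leishmania major, lack it, but T. brucei has functional Dicer and Argonaute proteins. Strain 427 needs no engineered polymerase or repressor here, because the RNA arrives ready-made. The interferon response that rules out long dsRNA in many mammalian cells is also absent.

A more serious doubt is that standard pulse settings were developed for plasmids, where a small transfected minority is enough. A bulk knockdown needs most cells to be loaded. However, a 500 bp dsRNA is much smaller than a plasmid and only has to reach the cytoplasm, with no need for nuclear entry or integration. Poor DNA transfection efficiency therefore need not predict poor silencing. The dose of 30 µg/0.5 ml = 60 µg/ml is also generous.

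Tubulin mRNA is abundant and comes from a tandem gene array, which might seem to protect it. The copies are nearly identical, however, so one dsRNA targets them all, and each loaded Argonaute can cleave repeatedly.

Timing could still defeat a transient treatment. Three hours is long enough for cleavage and early enough to precede much recovery, while primers outside the trigger prevent carried-over dsRNA from masking the loss. Existing microtubules are stable, but growing cells need a continuous supply of new tubulin. Eighteen hours spans more than one normal cell cycle, so the shortage should disrupt division even if the transcript has begun to return. The irrelevant dsRNA accounts for damage from the pulse itself.

The plan is sound, and the microscope should be booked. A reasonable expectation is roughly 80% less alpha-tubulin mRNA at three hours, with a plausible range of 60–90%. By 18 hours, many cells, probably most, should be swollen and rounded, with multiple nuclei and kinetoplasts from failed cytokinesis, alongside a normal-looking minority that received little RNA. Substantial silencing is about 90% likely, although the exact percentage is less certain.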